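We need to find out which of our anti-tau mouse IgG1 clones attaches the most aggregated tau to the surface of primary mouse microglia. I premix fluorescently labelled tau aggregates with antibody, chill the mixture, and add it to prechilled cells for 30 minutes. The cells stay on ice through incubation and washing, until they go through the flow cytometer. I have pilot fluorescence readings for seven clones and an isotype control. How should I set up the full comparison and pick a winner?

Rank the clones by fluorescence above control, with the brightest first.

Brightness can mislead when microglia spend hours with low-dose tau at 37°C and are then immunostained. In that setting, Fcγ receptor engagement promotes lysosomal degradation, so an effective antibody can leave cells dimmer. Your cells stay on ice, where internalisation and lysosomal digestion are essentially stopped. More signal therefore means more tau attached, and an ordinary binding analysis will answer your question.

1. Prepare a dilution series of each clone and of the isotype control. Hold the tau batch, tau concentration, premixing time and cell number constant.
2. Include tau without antibody to show baseline attachment, and untreated cells to measure autofluorescence. Run the mixtures without cells too, so that you can keep free aggregates out of the cell gate.
3. Incubate for 30 minutes on ice as before. Give every tube the same cold washes and read promptly, varying the tube order between runs because complexes can dissociate while they wait.
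4. Gate on single, viable microglia. Record the median tau fluorescence and subtract that of untreated cells. Make sure the brightest samples are within the detector's range.
5. At each concentration, calculate antibody-dependent binding as the candidate's corrected fluorescence minus the isotype's, using cells from the same preparation.
6. Plot binding against concentration and compare clones at matched doses. Look at the whole curve, because excess free antibody can reduce attachment at the top end.
7. Repeat with three independent cell preparations. Choose the clone that consistently gives the highest binding over the concentrations you intend to use, and treat differences smaller than the variation between runs as ties.

Report the winner as the clone that recruits the most aggregated tau to the microglial surface under these conditions.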